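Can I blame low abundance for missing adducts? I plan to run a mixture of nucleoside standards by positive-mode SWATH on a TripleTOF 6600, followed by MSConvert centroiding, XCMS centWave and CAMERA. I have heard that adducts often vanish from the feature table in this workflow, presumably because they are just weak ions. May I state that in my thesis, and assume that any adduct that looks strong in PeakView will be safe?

No, weakness is a likely explanation but remains unproven. Conversion might change the intensity scale, and even ions above 500 cps in PeakView can vanish. You can state that centWave's default `prefilter = c(3, 100)` removes most adducts and fragments in these data while keeping most [M+H]+ ions, leaving half or more of detected compounds without a CAMERA mass. The remedy works whichever explanation is right. Set `prefilter = c(0, 0)`, lower the `groupCorr` correlation cutoff, and assess the result by whether your nucleosides retain their companion ions.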